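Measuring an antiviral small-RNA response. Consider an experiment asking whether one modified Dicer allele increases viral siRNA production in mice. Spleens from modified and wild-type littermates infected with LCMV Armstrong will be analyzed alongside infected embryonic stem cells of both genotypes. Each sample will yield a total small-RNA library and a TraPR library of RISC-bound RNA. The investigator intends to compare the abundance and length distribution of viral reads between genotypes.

Length alone does not identify an siRNA in this system. Viral reads in spleen peak at 20 nt, a peak formed by molecules with one non-templated 5′ G followed by 19 terminal nucleotides, and TraPR enriches them. Stem-cell TraPR libraries contain abundant 21-nt terminal reads, which may inflate the conventional 21–23-nt count. Whether these longer reads are decay fragments or Dicer products is unresolved, so the analysis is run both with and without them.

Begin by mapping 18–32-nt reads to a joint host and viral reference whose termini are complete. Allow soft-clipping. Suitable STAR thresholds are 16 or more matched bases and a mismatch fraction of 0.1 or less. Read length should include up to three soft-clipped bases. Count multimappers once and express abundance per million 18–32-nt reads.

Next, label every read that starts at a segment terminus with the extra G. In reverse-strand records, look for a trailing C. Confirm whether the reference itself contains this base.

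Then measure 22-nt phasing separately for each strand, within the terminal 100 nt as well as over the full segment, which can conceal a strong terminal pattern. Reads sharing a terminal start are in phase however they arose. Evidence for Dicer requires additional 22-nt steps inward. Internal reads need no label, though length, strand and phasing checks still apply.

The decisive step is to compare counts, length peaks and phasing in each replicate with labeled reads included and excluded. This establishes their effect on the conclusion and leaves their origin open. Labeled 21–23-nt reads can be rejected as siRNAs only if they remain at similar levels in total small RNA from matched Dicer-null cells. That control must be normalized to spike-ins and viral RNA load, because such cells lack most miRNAs.

Exclusion has not been shown to give a better estimate. Use the conventional count when the two analyses agree, and report both counts when they lead to different conclusions.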